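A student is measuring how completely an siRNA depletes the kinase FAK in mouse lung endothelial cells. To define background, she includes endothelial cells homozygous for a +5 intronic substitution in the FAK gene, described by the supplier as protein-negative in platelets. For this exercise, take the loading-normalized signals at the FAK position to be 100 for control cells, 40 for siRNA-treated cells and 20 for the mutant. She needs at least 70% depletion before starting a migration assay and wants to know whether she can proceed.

**Question 1. Can she subtract the mutant signal as background?**

She cannot do so yet. Subtraction gives 1 − (40 − 20)/(100 − 20), or 75% depletion, but assumes that the mutant contains no FAK. A +5 change leaves the coding exons and the two nearly invariant donor bases untouched, so absence in platelets does not guarantee absence in endothelium. In the same way, GCN2 is present in Atchoum fibroblasts, irradiated or not, although that splice allele is reported to abolish it in macrophages. This precedent is qualitative and its cause is unsettled, but she should expect residual protein until she has checked.

**Question 2. How should she find the true background?**

She needs endothelial cells with a validated FAK deletion. She should first work out which splice products retain her epitope, remembering that an in-frame skip removes only about 0.11 kDa per codon and may not shift the band visibly. She should then lyse wild-type, mutant and deletion cells in denaturing buffer, both unstimulated and after activation on fibronectin, and run them side by side.

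Total and phosphorylated FAK should be probed on separate, matching membranes. A phospho blank cannot establish absence, and an antibody left bound after peroxide quenching may block the next one. A band missing only from the deletion is residual FAK, while a band common to all three suggests cross-reactivity. The residual fraction is the mutant's loading-normalized signal divided by the wild type's.

**Question 3. How could the result change her decision?**

Depletion equals 1 − (siRNA − deletion)/(control − deletion). If the deletion reads zero, the mutant retains a fifth of the normal protein level and her depletion is only 60%, so she must improve the knockdown. The mutant is then unsuitable as a blank, whether or not its protein works. If the deletion also reads 20, the mutant behaves as a null in this assay, the 75% estimate stands, and she can proceed.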